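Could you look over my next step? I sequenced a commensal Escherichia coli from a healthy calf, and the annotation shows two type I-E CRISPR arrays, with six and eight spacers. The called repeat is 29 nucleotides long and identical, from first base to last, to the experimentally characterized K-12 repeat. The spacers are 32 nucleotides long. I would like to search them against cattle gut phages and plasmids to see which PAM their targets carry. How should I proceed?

Use the spacers as annotated and run the standard search. Short arrays cause trouble when the finder calls a truncated repeat and leaves the remainder on every spacer, which adds mismatches and can conceal the PAM. Your repeat matches a characterized one over its entire length, so there is no remainder to put back.

1. Orient both arrays by the K-12 repeat, whose direction of transcription is known. Export the spacers in that direction and collapse any duplicates.

2. Search your phage and plasmid collection with settings suited to short queries. Exclude hits within CRISPR arrays, since their flanks are repeats and say nothing about targeting.

3. Extend every local alignment to all 32 bases before counting mismatches. Search programs often omit poorly matching ends, making a hit look better than it is. Then apply a cutoff chosen in advance, such as three mismatches.

4. Extract ten bases on each side of every retained target, reading from the strand that matches the spacer.

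5. Remove redundant hits, so that a heavily sequenced phage does not dominate, and draw a separate sequence logo for each flank.

6. Look for a motif directly against the protospacer's 5′ end, as expected for type I systems, and compare it with the known K-12 preference. If it turns up on the other side, review your strand handling.

7. Count how many independent spacers support the motif. Many hits from one spacer are much weaker evidence than agreement among several.

With only fourteen spacers, you may find few targets. In that case, search a broader collection, because shortening correctly called spacers would just discard real information. Report any motif as a prediction until an interference assay confirms it in your isolate.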